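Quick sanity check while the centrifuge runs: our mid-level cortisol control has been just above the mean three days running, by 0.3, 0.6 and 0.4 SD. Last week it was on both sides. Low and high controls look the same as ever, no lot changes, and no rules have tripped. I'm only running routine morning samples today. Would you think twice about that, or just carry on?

I'd carry on. Three results on the same side of the mean happen about one time in four by chance, and yours are all well within 1 SD. With the other two levels steady, no lot changes and no rules tripped, there's no reason to recalibrate or rerun anything.

I'd only look again if a rule trips, the run stretches to about ten on the same side, or the other levels start moving with it. Run your morning samples as usual.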